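A network biologist might assume that random genes make fair controls for disease genes. But disease genes gather in certain functions, which have distinctive connections regardless of disease, so the contrast is usually exaggerated. Whenever a background trait feeds a score, it must be accounted for. Users of our vascular core face a similar choice.

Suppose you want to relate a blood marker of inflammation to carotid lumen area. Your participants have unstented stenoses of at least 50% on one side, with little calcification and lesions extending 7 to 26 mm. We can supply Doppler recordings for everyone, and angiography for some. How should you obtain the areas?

Converting velocity directly would ignore another way in which these lesions vary, and whatever travels with that trait could inherit a false association. Velocity is your network score, and length your gene function. A marker of extensive plaque could pass for a marker of narrowing.

Despite their added resistance, longer lesions, from about 7 mm, can yield higher velocities for the same lumen. The cause is unknown and published experience is mixed. Ask us for total lesion length with every scan. In the angiography subset, have us measure area by densitometry and fit velocity against length divided by area. Use that calibration only after checking that it beats velocity alone in patients excluded from the fit.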